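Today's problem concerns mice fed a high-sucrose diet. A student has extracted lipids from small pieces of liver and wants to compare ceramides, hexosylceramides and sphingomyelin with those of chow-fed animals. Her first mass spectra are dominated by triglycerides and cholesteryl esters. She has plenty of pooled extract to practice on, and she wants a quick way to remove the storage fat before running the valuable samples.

Each peak she sees after a solvent cleanup reflects both what the liver contained and what stayed in the layer she kept. Shake an extract with hexane and methanol, and fat moves upward while phospholipids stay below. You might expect ceramides to stay too, but they are weakly polar and behave like cholesterol.

Water therefore matters enormously. Take anhydrous methanol as your reference. At 2% water, roughly a quarter of the ceramide signal goes. At the familiar 5%, over half goes, and short chains offer no evident protection. Hexosylceramides and sphingomyelin stay put. Why add water at all? Without it, fat carries over, and about 2% already removes most of that fat.

So she should partition each dried extract once between 2 mL of hexane and 1 mL of methanol with 2% water, centrifuge, and keep the bottom layer. A deuterated ceramide added before extraction corrects for loss, though it cannot bring back a vanished peak. Since fatty liver needs its own check, she should first compare both layers of her pool at 0%, 2% and 5% water.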